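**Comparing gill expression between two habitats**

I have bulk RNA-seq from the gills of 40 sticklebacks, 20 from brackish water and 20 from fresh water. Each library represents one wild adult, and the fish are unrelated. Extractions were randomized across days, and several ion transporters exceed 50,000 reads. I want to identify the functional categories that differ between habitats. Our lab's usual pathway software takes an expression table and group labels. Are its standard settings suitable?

**Accepted answer**

Assuming the software runs gene-set enrichment analysis (GSEA) with phenotype permutation, yes.

The deciding detail is that every library comes from a different, unrelated wild fish. The standard settings become misleading when replicates barely differ, as with parallel cultures of one clone. Under those conditions, highly expressed genes that change get outsized scores, relabeling the samples removes them, and categories holding just a few such genes are wrongly called enriched.

Your fish differ in genotype, diet and history, which should give substantial dispersion. Scores stop growing once counts are well above the reciprocal of the dispersion. At a dispersion of 0.2, that reciprocal is only five reads, so a transporter with 50,000 reads scores about the same as a gene with 500 and an equal fold change.

You can therefore proceed normally.

1. Keep the expressed genes, and record their edgeR dispersion estimates from the raw table. For animals like yours, the bulk should lie above 0.1.
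2. Scale the libraries with median-of-ratios size factors, and make sure your gene identifiers match those in the category lists.
3. Leave the ranking metric at Signal2Noise, which divides the difference between habitat means by the sum of their standard deviations. To see its behavior yourself, plot it as boxes for successive blocks of 1,000 genes sorted by mean count. Expect the spread to settle after the first few tens of reads.
4. Run 1,000 permutations of the habitat labels with the usual weighted statistic. Twenty fish on each side is plenty.
5. Judge categories by false discovery rate, and look through the leading-edge genes before interpreting them. You can corroborate the main ones with camera.

Shuffling whole fish also preserves the correlations among genes. Moving to preranked GSEA would give up that benefit to address a bias that your design gives you no reason to expect.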